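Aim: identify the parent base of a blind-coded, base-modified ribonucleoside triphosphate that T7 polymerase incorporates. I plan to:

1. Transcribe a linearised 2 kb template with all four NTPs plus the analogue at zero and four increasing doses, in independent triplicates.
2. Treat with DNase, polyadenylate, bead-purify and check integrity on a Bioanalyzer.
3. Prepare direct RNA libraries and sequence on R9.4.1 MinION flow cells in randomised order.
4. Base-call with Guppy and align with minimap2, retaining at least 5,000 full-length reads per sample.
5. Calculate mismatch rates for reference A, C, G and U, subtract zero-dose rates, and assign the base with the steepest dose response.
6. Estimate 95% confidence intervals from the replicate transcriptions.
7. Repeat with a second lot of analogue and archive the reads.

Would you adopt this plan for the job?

The assignment depends on an incorporated analogue causing miscalls mainly at its own position, so the question is what else could make one reference base respond more steeply than another.

Direct RNA sequencing has substantial background errors that differ among the four bases, but the zero-dose transcripts share the same sequence and processing, so subtraction handles that reasonably well. Leftover analogue could enter the poly(A) tail and reduce library yield, although the tail is not scored. Keeping only full-length, aligned reads may favour lightly modified molecules, which would more probably flatten the response than move it to another base.

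The harder problem is that an R9.4.1 pore senses roughly five nucleotides at once. One modified residue disturbs several successive current levels, and Guppy interprets these as the most plausible ordinary sequence. It may call the modified position correctly while miscalling a neighbour, or it may report a deletion that a mismatch count ignores. A modified C, for example, could produce errors mostly at adjacent A or U positions. These errors are absent at zero dose, so subtraction cannot remove them, and they grow with dose just as the intended signal does. Nor need they spread evenly, because the bases differ in their neighbours and in how easily they are miscalled. Replicates and a second lot would reproduce the same bias, potentially giving tight intervals around the wrong answer.

The plan therefore carries a real risk of misassignment and should not be adopted unchanged. The mechanism is fairly certain, although its severity for this analogue is unknown. The one change is to base the assignment on four transcriptions, each omitting a different ordinary NTP, run with and without analogue. The parent is the base whose omission the analogue rescues. A short template requiring all four bases, with the tested base first appearing after the initiation region where possible, gives even a poor substrate a fair chance of yielding full-length RNA.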